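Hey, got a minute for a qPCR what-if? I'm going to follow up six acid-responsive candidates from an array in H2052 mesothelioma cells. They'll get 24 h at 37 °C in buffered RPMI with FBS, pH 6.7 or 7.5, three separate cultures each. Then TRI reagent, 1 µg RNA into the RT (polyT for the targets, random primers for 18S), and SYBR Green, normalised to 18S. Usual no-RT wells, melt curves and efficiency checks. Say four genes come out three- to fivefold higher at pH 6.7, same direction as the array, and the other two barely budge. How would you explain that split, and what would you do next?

Sure. My first thought is whether acid could lower 18S and make the targets look induced. Your changes are roughly 1.6 to 2.3 cycles, so 18S would have to fall three- to fivefold per microgram of RNA. That's implausible, because ribosomal RNA makes up most of that microgram, and loading equal RNA largely cancels any fall in ribosomes per cell. A reference shift would also lift all six genes together, whereas two stay flat. The raw 18S Cts will show you how steady it is, but I wouldn't expect it to explain this.

The split itself is ordinary for array follow-up. Picking the best hits from thousands of measurements favours genes whose changes were exaggerated by noise. Array probes can also cross-hybridise or detect a different isoform from your primers. With three cultures per condition, a large change should be clear, while a small one could easily be missed.

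So, assuming the replicates agree and your controls are clean, I'd call four genes confirmed as acid-responsive in H2052 cells at 24 hours, and two unconfirmed. Run the statistics on the ΔCt values, with cultures as the replicates, and report all six. Compare the primer and probe positions for the two misses, then put your effort into the four: a time course, a pH series between 6.7 and 7.5, and protein measurements, followed by knockdown of the most promising candidate.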